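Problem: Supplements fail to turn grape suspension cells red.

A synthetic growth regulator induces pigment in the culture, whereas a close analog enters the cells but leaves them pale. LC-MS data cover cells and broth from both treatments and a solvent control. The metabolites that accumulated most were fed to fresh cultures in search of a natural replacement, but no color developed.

Likely cause: Large accumulations may be unrelated to pigmentation, while an active molecule can decline internally because it is secreted.

Remedy: Restore the significant decreases to your list. Give priority to compounds altered by the regulator alone, with analog and solvent looking alike, whatever the sign or magnitude. Reintegrate all candidates in the unprocessed broth files with no intensity minimum, because secreted material becomes very dilute. Move broth increases upward, but reject nothing for being undetectable.

Check: This remedy has little validation, and many declines reflect consumption. Feed the exact compounds at several concentrations, scoring color and survival.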